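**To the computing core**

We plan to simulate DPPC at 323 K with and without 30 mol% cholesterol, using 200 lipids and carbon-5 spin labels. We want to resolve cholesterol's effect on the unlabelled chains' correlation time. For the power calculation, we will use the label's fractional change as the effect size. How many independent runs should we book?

**Reply**

Your effect size comes from a stand-in. Stand-ins can respond more strongly than the molecules they represent, leaving a design too small for the real difference. Here you could budget for a doubling, find nothing significant, and be unable to say how small the change is.

In fluid DPPC simulations, cholesterol can double the nitroxide's time while the host segment becomes much more ordered with nearly unchanged time. The speed-up predicted by a fixed-diffusion cone doesn't appear either. The reason is unknown and results vary among labs, so please check with pilot runs.

Use the normalised cross product of the host's two C–H bonds at sn-2 carbon 5. Fit its second-rank correlation function for order and effective time separately, making sure it reaches a plateau. Then use the scatter between pilots to book enough runs to bound the host's time ratio within, say, 20%.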